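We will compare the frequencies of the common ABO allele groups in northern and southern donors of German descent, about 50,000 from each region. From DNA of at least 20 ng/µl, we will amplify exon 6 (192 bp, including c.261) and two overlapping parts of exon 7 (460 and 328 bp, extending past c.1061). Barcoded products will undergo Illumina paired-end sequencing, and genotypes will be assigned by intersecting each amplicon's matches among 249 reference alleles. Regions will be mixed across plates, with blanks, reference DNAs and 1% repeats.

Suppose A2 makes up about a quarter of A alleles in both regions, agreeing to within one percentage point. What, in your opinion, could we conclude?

If this agreement were false, the cause would have to be a systematic miscall that left blanks clean, reference DNAs correct and repeats concordant. Missing phase is one candidate, since separate amplicons cannot show directly which variants share a chromosome, and a repeat would reproduce the same ambiguity.

The common groups, however, carry distinctive markers. The c.261 deletion identifies most O alleles, exon 7 substitutions identify B and non-deletional O, and c.1061delC identifies the usual A2. Each read pair preserves phase within its amplicon, and the exon 7 overlap and reference matching constrain it further. Alternative pairings generally involve rare recombinants or alleles within the same group. With roughly 28,000 A alleles per region, shifting the A2 share by one point would take about 280 net misassignments, and hiding a regional difference would require them to fall unevenly between regions. That is unlikely, provided ambiguous calls are retained at group level.

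Another candidate is allele dropout from a primer-site variant absent from the reference DNAs. This would also have to be common and regionally uneven to matter. Dropout on that scale should produce excess homozygotes or conflicts between amplicons, both visible in the existing data. Mixing regions across plates deals with ordinary batch effects.

Sampling error is small. The A2 share has a standard error of roughly 0.26 percentage points in each region, giving a 95% interval of about 0.7 points either side of the observed difference.

The sound conclusion is that A2 makes up about a quarter of A alleles in both donor populations, with any true regional difference unlikely to exceed one to two percentage points. The remainder will be predominantly A1. This concerns the composition of A alleles, so the overall frequencies of A, B and O could still differ and should be compared separately.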